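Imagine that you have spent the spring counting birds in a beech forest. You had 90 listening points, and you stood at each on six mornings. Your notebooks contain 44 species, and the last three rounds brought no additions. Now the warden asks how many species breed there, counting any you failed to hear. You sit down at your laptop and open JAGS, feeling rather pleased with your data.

You pad the data with all-zero species, give each species an on-off inclusion switch, and count the switches that are on. That is data augmentation, and the count is N. Put Beta(0.001, 1) on inclusion, and normals with standard deviation 2.25 on the logit-scale community means, to discourage wild upper limits.

Surely good data converge best? Well, first work out what you missed. The chance is [1 − ψ(1 − (1 − p)^J)]^S. With 90 points and six mornings, a bird with occupancy 0.1 and detection 0.2 escapes about once in a thousand. Average that formula over the community from a pilot fit.

Here is what to remember. When the answer is nearly zero, R-hat for N is at its worst. It can top 1.5 or be infinite, because the switches hardly flip. Why? Perhaps because a switch can turn off only while its bird occupies none of your points, which rarely happens. That explanation is untested, and other samplers may differ, so watch your own switches.

Don't count on another weekend of computing. Check the hyperparameters by themselves, since they are usually fine. Start the switches differently in each chain, and look at every trace of N, because being stuck at 44 looks beautifully precise. If sticking persists, say so with your answer.

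Had you missed over 15–20% or so, mixing would probably be easier, but your wide, often inflated estimate would only warn of possible omissions.

Next, raise the ceiling until the top tenth of the range above your smallest sampled N gets under 1% of draws, or cap it at the regional checklist. Try other priors and covariates, as leaving out something relevant can give a tight underestimate. Examine fitted detectability too. Assuming too many elusive birds raises N, assuming too few lowers it, and nothing rules out nearly undetectable ones.

And if the warden doesn't really need N? Fix the species list and finish sooner.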